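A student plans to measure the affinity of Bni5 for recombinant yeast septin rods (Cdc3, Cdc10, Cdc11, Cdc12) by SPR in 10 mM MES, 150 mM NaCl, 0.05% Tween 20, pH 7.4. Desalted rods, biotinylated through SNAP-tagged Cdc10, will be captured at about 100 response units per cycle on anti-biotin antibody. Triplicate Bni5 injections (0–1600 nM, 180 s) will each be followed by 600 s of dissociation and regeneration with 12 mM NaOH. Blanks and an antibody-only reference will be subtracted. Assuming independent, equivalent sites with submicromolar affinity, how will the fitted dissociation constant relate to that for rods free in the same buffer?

Capture SPR is best established for compact, stable proteins. It relies on the ligand remaining intact, presenting its sites as it does in solution, and giving enough signal at low density. A septin rod is an elongated, noncovalent octamer, so these properties deserve checking.

Integrity comes first. Because only the central Cdc10 is tethered, flowing buffer could carry away outer subunits, including Cdc11, the principal partner of Bni5. To distort the fit seriously, a substantial fraction of sites would have to disappear during each 13-minute cycle, or the remnants would have to bind with a different affinity. Yeast septin rods survive hours of purification and dilution for microscopy, so extensive loss within minutes in mild buffer is unlikely. Fresh rods are captured each cycle and therefore carry no accumulated NaOH damage. A constant fraction of inactive rods would only lower the maximum response, while blank injections over captured rods correct for reproducible drift, including slow release from the antibody.

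Presentation could differ if rods polymerised end to end through Cdc11. Extensive polymerisation is favoured at lower salt, however, and should be limited for dilute rods in 150 mM NaCl. The central tether leaves the ends accessible, and sparse capture limits crowding and rebinding.

Signal size is the remaining concern. With a rod of roughly 430 kDa and Bni5 of roughly 50 kDa, 100 response units of rods should yield about 12 units per site, or 23 for two sites. That is modest but readily measurable with double referencing. The top concentration would occupy about 89% of sites for a dissociation constant of 200 nM, and 76% for 500 nM.

The fitted constant should therefore approximate the per-site dissociation constant of free rods in the same buffer, plausibly within twofold. Multiple independent, equivalent sites increase the amplitude without changing that constant. A global kinetic fit is appropriate if the 180 s injections do not reach plateaus.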